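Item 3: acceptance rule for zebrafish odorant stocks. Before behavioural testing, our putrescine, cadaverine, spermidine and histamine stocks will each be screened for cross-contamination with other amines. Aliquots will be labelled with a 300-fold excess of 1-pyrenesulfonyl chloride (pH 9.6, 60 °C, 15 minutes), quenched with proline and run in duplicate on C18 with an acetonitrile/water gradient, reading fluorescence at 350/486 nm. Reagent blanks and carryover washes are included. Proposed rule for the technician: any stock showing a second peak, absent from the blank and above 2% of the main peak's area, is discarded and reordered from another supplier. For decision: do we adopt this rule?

A second peak absent from the blank could be another amine, but could a pure stock give one too? Emission at 486 nm comes mainly from pyrene excimers, formed when two labels on one molecule meet. Putrescine and cadaverine each have just one doubly labelled form. Spermidine has three reactive nitrogens, so alongside the fully labelled product it can give three doubly labelled isomers, all potentially visible and separable from the main peak. Histamine needs its imidazole for the second label, and ring labelling could be incomplete or give isomers.

The 300-fold excess favours completion, but sulfonyl chloride also hydrolyses at pH 9.6 and 60 °C, so I cannot assume that side products stay below 2%. The blank contains no amine and cannot produce them, duplicates would reproduce them, and washes only address carryover. The technician could therefore discard pure spermidine, then discard its replacement for the same reason.

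A single clean peak is ambiguous as well. A contaminating monoamine takes one pyrene and emits mainly around 380 to 400 nm, so it could be abundant and barely register. A pass at 486 nm speaks to cross-contamination among these four compounds and similar multiply labelled amines, without establishing general amine purity. Even among the four, different excimer yields mean that 2% by area need not be 2% by amount.

I would not adopt the rule as written. First I would run an independent certified standard of each amine through the same procedure, alone and spiked with 2% of each of the others. If the pure standards give secondary peaks, those peaks at their usual proportions should be exempt, and if they give none, no exemption is needed. The technician should then reject a stock when a peak matches another amine's retention time and exceeds the response of its 2% spike, with acceptance understood to cover only those amines. An unassigned peak alone should not send a bottle to waste.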